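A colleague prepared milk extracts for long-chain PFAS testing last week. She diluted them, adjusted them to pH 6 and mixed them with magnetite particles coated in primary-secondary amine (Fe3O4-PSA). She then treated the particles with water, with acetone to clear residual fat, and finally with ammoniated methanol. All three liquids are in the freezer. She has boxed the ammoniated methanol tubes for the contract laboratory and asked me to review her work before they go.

Each of these liquids contains whatever its solvent could pull off the particles, less anything that an earlier solvent had already taken. Her sequence suits a weak anion-exchange cartridge, which holds PFAS through an organic wash until base is applied. Fe3O4-PSA appears to bind them partly by charge and partly by hydrophobic attraction, and plain acetone releases them in about 30 seconds. Her fat wash was therefore an elution, and the boxed tubes probably hold only a remainder that could read falsely negative.

**She should send the acetone fractions**, in polypropylene vials with no PTFE liners or other fluoropolymer packaging, and keep the rest.

Next time, she should remove the fat before loading.

1. Add isotope-labelled standards to 2 g of milk. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Centrifuge, hold the supernatant at −20 °C for an hour, and filter off fat and protein.
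3. Dilute 1 mL twentyfold with water and adjust to pH 6, since the surface loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and collect them with a magnet.
5. Sonicate them in 2 mL of acetone for 30 seconds.
6. Remove the particles, evaporate the acetone almost to dryness under nitrogen, and redissolve in 200 µL of methanol.

The evidence comes from one laboratory's particles, and the split between successive fractions is inferred. She can check it by processing blanks and spiked control milk and measuring every fraction. For that check, the labelled standards go in after elution so that they cannot mask losses. Absolute recovery is 100 × (amount found − unspiked amount) / amount added, allowing for the aliquot. The finished method should give corrected recoveries of 70–120%, with relative standard deviations below 20%.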